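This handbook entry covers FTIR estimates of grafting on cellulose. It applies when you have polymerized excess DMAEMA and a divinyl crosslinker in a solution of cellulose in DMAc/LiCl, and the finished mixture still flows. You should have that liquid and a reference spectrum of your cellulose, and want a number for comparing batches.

1. Dilute fivefold with DMAc/LiCl, keeping water out. Direct precipitation traps insoluble PDMAEMA microgel in the cellulose and can inflate apparent grafting tenfold or more.
2. Centrifuge at about 1,450 × g for 10 minutes, because the roughly 30 µm particles settle while dissolved cellulose does not.
3. Filter the supernatant through 10–16 µm sintered glass to catch stragglers.
4. Precipitate the filtrate in water, soak for five days with water changes to remove soluble residues, and vacuum-dry.
5. Quote I(1724)/I(897) only as a relative index, because some unattached polymer may remain.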